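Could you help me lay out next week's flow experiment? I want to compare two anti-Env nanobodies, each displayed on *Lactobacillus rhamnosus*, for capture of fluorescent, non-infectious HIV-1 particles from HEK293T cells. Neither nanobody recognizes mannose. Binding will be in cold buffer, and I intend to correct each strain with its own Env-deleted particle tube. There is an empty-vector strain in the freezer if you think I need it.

Thaw it, because it supplies your background. Env-deleted particles label about three times as many empty-vector cells as Env-bearing particles, so your correction would understate capture.

Test both particles on all three strains with 50 mM methyl-α-D-mannopyranoside during binding. This cuts Env-deleted sticking about four- to sixfold without lowering Env-bearing background, making the Env-deleted tube too low a blank. For your two nanobodies, include sugar-free tubes once, and keep the sugar if sticking falls while Env-bearing binding to display cells holds. Compare the nanobodies by display minus empty-vector signal, using Env-bearing particles throughout.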